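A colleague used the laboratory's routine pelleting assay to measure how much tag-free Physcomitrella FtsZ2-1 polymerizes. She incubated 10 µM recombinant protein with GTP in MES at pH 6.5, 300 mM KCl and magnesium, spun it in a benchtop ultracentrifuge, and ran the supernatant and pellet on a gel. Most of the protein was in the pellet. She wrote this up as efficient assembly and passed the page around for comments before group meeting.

This pellet cannot yet be counted as polymer. Moss FtsZ2-1, like FtsZ1-2, aggregates at acidic or neutral pH and at elevated salt. Her buffer combines both conditions, and a centrifuge collects aggregates along with filaments.

She should repeat the experiment in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, made with KOH to exclude inhibitory sodium. The stock should have been kept alkaline since lysis and cleared by centrifugation just before use.

She can then incubate paired 7.5 µM samples, with and without 5 mM GTP, for ten minutes at 25 °C and spin them identically. For each, the pelleted fraction is pellet divided by the sum of pellet and supernatant. The difference between the pair estimates GTP-dependent sedimentable polymer.

The buffer rests on limited evidence, so she should check that the GTP-free sample stays largely soluble. She should also adsorb unspun samples to grids for 30 seconds, wash three times with water, and stain with 2% uranyl acetate. Thin, mostly curved filaments should appear only with GTP.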